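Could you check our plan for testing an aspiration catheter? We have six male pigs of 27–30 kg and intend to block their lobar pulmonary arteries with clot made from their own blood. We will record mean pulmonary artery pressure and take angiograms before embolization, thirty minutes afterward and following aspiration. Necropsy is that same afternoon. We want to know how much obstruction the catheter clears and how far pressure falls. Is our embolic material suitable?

Yes, use autologous clot. It disappoints when obstruction must persist for weeks, because the pig dissolves it. That is when repeated sessions with 15 cm silk strands are useful. Your measurements finish within hours, and real clot is what your catheter is built to remove.

Prepare the clots consistently, inject them gradually while monitoring systemic pressure and cardiac output, and confirm lobar obstruction. Once pressure is stable, aspirate and repeat the measurements. Compare each pig's values before and after aspiration, then inspect for residual clot at necropsy.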